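Seeing cells stain more brightly for the receptor Siglec-1 after their surface sugars are trimmed, a hasty reader would conclude that they had gained receptor. In fact, the receptor was already there, engaged with those sugars and partly hidden from the antibody.

The general point is that brightness reflects access as well as amount, so whatever happens to a sample before staining can change the apparent answer.

Exercise.

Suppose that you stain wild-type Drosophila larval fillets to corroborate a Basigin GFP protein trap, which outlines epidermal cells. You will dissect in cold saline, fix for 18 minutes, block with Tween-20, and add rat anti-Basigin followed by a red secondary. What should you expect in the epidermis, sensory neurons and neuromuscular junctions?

Solution. The sample is chemically altered before the probe meets it, and such alteration can put binding sites out of reach. Basigin corresponds to the receptor, and fixation possibly to the obstructing sugars, although that mechanism is unproven. The analogy cannot tell you which tissue suffers. It is a particular fact of this stain that neurons and junctions label well while the epidermis stays dark. Trusting the junctions, you would wrongly dismiss the reporter.

There is nothing known to trim away here, so get the antibody on first. Bathe live fillets for 15 minutes in primary at 1:100 without detergent, rinse three times, and only then fix. Keep Tween-20 for later steps, avoiding Triton X-100. Now expect labeling at epidermal borders and along some dendrite segments.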